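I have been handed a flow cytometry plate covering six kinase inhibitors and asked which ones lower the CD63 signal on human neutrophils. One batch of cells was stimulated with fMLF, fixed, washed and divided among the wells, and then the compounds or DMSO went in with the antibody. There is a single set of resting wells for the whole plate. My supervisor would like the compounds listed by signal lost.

Do I need anything more? In living cells, blocking some pathways can stop myeloperoxidase release while leaving about half the CD63 signal, and disrupted kinase signaling can lower resting CD63. Ranking release would then require a cargo assay and unstimulated wells for each drug.

But these cells were fixed before they met any compound. Their vesicles had stopped moving, so differences can only reflect staining or detection. The shared controls will do. I'll subtract the resting signal, express each well as a percentage of the similarly corrected DMSO signal, and sort the list.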